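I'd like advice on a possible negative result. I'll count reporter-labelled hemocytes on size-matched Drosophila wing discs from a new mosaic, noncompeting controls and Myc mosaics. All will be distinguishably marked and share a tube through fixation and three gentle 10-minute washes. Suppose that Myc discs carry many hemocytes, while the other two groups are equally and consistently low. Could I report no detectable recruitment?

Smaller discs might offer less room for hemocytes, but you're matching sizes.

Your count does follow a removal step, which can skew it toward well-attached cells. Migration assays likewise miss cells that cross a membrane and then drop off. On discs, too little washing can mask recruitment with loose cells, and too much can dislodge even recruits, which probably hold tighter.

Either failure would show in your reference groups, as high, scattered controls or bare Myc discs. Because labs differ on whether gentle washing works, those are the things to check, and your design already does so. In the outcome you describe, the same tube has shed its background and kept its recruits.

So yes, keep your three washes and report no detectable increase in wash-resistant hemocytes, giving the confidence interval, both reference groups and the wash conditions.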